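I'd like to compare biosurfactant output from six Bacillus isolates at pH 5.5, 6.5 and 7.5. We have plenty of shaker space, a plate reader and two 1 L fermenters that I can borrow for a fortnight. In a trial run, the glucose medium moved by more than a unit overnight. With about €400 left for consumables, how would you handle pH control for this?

I'd screen all six in flasks at pH 6.5 and 7.5, and use the fermenters for 5.5. Use 100 mM MOPS at both flask pH values, adjusted in the complete medium and filter sterilised. Three independent runs of 12 flasks, with 25 mL per 250 mL flask, need only about 20 g, comfortably within budget. Add an unbuffered control for each isolate.

MOPS barely buffers at 5.5. MES, the obvious alternative, can suppress lipopeptide production in B. subtilis, so you could mistake a buffer effect for a pH effect. That may not hold for your isolates, but before using MES, compare it with MOPS at 6.5 for each one.

First, try your fastest grower for 48 hours with glucose reduced to about 10 g/L to limit acid production. Measure pH twice daily. If it drifts more than 0.3 units, correct it with sterile NaOH or HCl, or try 150 mM buffer. Watch 6.5 most closely, since MOPS has little reserve against acid there.

Sample at 24, 48 and 72 hours for pH, OD and oil spreading against a surfactin dilution series, continuing if output is still rising, as surfactin can accumulate late. Bring samples to pH 8 before removing cells, because surfactin precipitates in acid and the low pH cultures could look falsely poor.

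Borrow the fermenters once the screen is finished, and use automatic titration without buffer. A fortnight allows about four paired runs: three covering all six isolates at 5.5, and one with the best two at their preferred flask pH, to check how much the vessel itself changes output. Use a foam trap, since antifoam interferes with oil spreading.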